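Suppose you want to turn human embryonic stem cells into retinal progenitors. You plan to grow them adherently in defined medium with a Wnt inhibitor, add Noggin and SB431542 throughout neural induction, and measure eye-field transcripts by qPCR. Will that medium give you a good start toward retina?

Run it with and without SB431542, holding everything else constant. Frog work makes your recipe tempting, because blocking both BMP and Activin/Nodal signaling efficiently turns animal caps into retina. Even the supposedly specific truncated type II BMP receptor suppresses both there, which is why you blot both phospho-Smads. But in at least one human line grown your way, continuous SB431542 and Noggin additively repress eye-field genes. Just the first four days of SB431542 impairs their expression. Labs get different results, so test your own line, and keep SB431542 only if retinal output improves.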